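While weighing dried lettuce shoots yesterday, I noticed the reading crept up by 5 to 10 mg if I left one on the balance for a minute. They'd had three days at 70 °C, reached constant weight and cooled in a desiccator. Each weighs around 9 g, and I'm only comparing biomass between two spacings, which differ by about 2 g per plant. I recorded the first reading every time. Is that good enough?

Yes, that's good enough, and there's no need to reweigh. Dried lettuce picks up moisture from the air once it leaves the desiccator, so the first reading was the right one to record. Even 10 mg is only about 0.1% of a shoot's weight and 0.5% of the difference between your spacings. Go ahead with the analysis using the weights you have.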